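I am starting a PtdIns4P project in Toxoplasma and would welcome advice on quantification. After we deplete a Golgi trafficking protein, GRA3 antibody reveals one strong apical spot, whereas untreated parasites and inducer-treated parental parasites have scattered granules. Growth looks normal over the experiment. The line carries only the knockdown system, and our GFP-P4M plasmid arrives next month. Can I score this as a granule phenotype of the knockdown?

Yes, go ahead and score it. A very similar spot can arise when parasites strongly express a high-affinity PtdIns4P probe, which causes granule cargo to collect in small vesicles. Your P4M plasmid has yet to arrive and these parasites contain no lipid probe, so that explanation does not apply.

Code the images so that the scorer cannot tell the treatments apart. Classify the GRA3 pattern in each vacuole as dispersed, clustered or absent, aiming for at least 50 vacuoles per condition in each of three independent experiments. Match the time after infection and the microscope settings, and retain both of your present controls. Confirm that the target protein is depleted, then compare the clustered fraction across conditions with the experiment as the unit of replication.

If clustering consistently follows depletion, report that losing the protein alters dense granule cargo distribution. Restoring the protein would strengthen the attribution, and a TgSORTLR co-stain would show where the cargo sits relative to the trans-Golgi. Normal growth does not count against your finding, because granule traffic can be disturbed without an obvious growth defect.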